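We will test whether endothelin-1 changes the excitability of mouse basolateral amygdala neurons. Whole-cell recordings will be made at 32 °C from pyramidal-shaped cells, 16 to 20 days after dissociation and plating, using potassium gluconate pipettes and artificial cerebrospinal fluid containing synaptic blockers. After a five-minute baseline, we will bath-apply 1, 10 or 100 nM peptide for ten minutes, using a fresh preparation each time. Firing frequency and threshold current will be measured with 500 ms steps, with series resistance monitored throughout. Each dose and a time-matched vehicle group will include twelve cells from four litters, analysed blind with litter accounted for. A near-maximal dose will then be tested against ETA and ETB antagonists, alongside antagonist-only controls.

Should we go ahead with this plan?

Your doses and timing fit the peptide well. Endothelin-1 acts at around nanomolar concentrations or below, so 1 to 100 nM should run from a partial or substantial response to saturation. Assuming a 1 mL chamber perfused at 2 mL/min, exchange takes under two minutes, leaving most of the application for signalling to develop. Slow binding and adsorption could weaken the 1 nM response, but that would mainly shift apparent potency, and you need only a near-maximal dose for the antagonist stage. Using a fresh preparation each time avoids the persistent binding and desensitization that would spoil cumulative dosing.

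I wondered about dialysis, since small cytoplasmic molecules exchange with the pipette within minutes and this response depends on second messengers. Some attenuation is possible, but G protein responses commonly survive fifteen minutes with an ordinary ATP- and GTP-containing internal, so I would not accept the lower yield of perforated patches on that suspicion. Drift in firing is covered by the time-matched vehicle, and deteriorating access by your resistance monitoring.

Synaptic blockers should remove most network effects. Any astrocytes in the culture could still respond through ETB and influence the neurons, although that would concern the route of the effect and would leave your stated question answered.

Twelve cells per group gives reasonable power for differences of about 1.2 standard deviations, somewhat larger after allowing for three dose comparisons. Because each cell has its own baseline, the relevant scatter is that of the change. If this were 15% of threshold current, you could detect a shift of roughly 20%. Subtler effects might escape, but that is a fair sensitivity for a first test, and litter is already accounted for.

Yes, go ahead as written. The antagonist-only groups will cover baseline effects of the blockers, and I see nothing that justifies more recordings or a different method.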